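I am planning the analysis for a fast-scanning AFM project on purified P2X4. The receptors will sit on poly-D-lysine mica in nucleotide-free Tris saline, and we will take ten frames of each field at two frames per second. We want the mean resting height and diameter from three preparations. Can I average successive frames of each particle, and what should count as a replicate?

Averaging over time relies on the molecule being held still, so I first asked whether that hold could suppress anything you hope to measure. Tight binding can distort an experiment when the protein must rearrange while attached. P2X4's response to ATP appears far slower on polylysine than on weakly adsorbing mica, probably through restricted subunit motion or binding of ATP to the coating.

You are supplying no ligand and timing no transition. Your ten frames amount to a static portrait, which is the job polylysine suits.

Keep the surface, correct for stage drift, and average each particle's frames. Take one height and one diameter from each average, since repeated frames are not independent receptors. Then calculate a mean for each preparation, and report those three means as your replicates.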